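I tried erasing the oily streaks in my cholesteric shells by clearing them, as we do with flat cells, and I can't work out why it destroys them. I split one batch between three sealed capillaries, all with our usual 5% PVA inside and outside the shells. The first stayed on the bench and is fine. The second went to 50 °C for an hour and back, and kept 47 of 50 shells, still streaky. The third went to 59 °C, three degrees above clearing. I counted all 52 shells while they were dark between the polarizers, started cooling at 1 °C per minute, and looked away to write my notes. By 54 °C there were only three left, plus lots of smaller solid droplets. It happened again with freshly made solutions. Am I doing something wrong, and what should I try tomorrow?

Your handling looks fine, but check the hydrolysis grade on your PVA bottle. With the usual 80 to 89%, shells can survive clearing yet burst within seconds as the cholesteric phase returns, around 56 °C for yours. Possibly the PVA's acetate groups enter the isotropic liquid and are expelled as order returns, leaving bare patches. A flat cell has glass to support it.

Tomorrow, stay below clearing, since even shells that survive it tend to come back worse aligned. Hold one sealed capillary at 53 to 54 °C for several hours or overnight, lowering the temperature if polygonal domains or isotropic patches appear, and leave another at 50 °C for comparison. Streaks can take days to heal, so an hour wasn't much of a test.

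If they persist, try osmotic annealing. Make the outer solution more dilute than the core, or add a little sucrose to the inner phase of the next batch. Water then enters and thins the shells, which helps remove streaks. Start with a small imbalance and follow the diameter, since too much swelling also bursts them.

If you do need to clear them, remake them with at least 98% hydrolysed PVA, at 5% on both sides, dissolved at 90 to 95 °C. This may not save every mixture, so use a spare capillary, start recording video, and cool at 0.3 °C per minute from 59 to 54 °C. If they still break, try slower cooling or thicker shells.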